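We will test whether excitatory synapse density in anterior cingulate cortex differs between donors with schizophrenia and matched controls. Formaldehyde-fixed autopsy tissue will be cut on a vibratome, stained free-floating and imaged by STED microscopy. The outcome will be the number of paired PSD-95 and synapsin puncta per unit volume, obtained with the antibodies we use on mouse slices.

Counting will wait until the PSD-95 antibody has been verified in donor tissue, because failed labeling would be scored as absent synapses. In resin-embedded arrays, clone K28/43 labels mouse and surgical cortex but gives no specific signal in autopsy cortex, where some siblings work. That failure is unexplained, and whether it or the rescue extends to unembedded sections is not established.

We will therefore stain donor slices from both groups alongside known-good mouse slices, using our clone, an independent PSD-95 antibody and anti-synapsin. After masking nuclei and lipofuscin, we will assess puncta apposed to synapsin.

If the PSD-95 antibodies agree at synapses in both species, we will retain our clone. If both fail, we will examine preservation and processing before drawing biological conclusions. If ours alone fails, we will screen its siblings on free-floating donor slices. For K28/43, the candidates worth trying are K28/37, K28/74 and K28/77.

The primary analysis will use one clone that passes this check, applied to every donor.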